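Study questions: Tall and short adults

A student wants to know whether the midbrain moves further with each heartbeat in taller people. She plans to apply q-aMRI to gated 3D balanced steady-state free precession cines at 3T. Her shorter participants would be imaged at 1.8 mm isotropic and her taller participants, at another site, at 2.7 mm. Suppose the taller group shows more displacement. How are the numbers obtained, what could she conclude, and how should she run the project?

1. Where do the displacement values come from?

The scanner assembles volumes at successive points in the heartbeat. Phase-based optical flow then infers movements smaller than a voxel from shifts in local intensity patterns. It assumes that material keeps its brightness, so other brightness changes can be taken for motion.

2. Would her result show that taller people have more midbrain motion, especially as large voxels ought to dampen it?

No. In this kind of imaging, voxels above about 1.8 mm raise the estimates, probably because they blend fluid with tissue. Her taller group would be expected to read higher even if height made no difference. That remains so after both datasets are padded to one matrix and given equal physical smoothing.

3. What design should she adopt?

She should fix one isotropic resolution within 1.2 to 1.8 mm, use the same analysis settings for everybody, and compare apparent displacement without mixing in any 2.7 mm scans. Since one site already plans on 1.8 mm, she should have the other acquire at 1.8 mm as well.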